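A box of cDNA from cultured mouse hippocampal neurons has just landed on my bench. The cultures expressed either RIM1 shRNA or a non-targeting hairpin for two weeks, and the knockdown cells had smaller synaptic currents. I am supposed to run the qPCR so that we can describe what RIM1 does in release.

I need Munc13-1, RIM-BP2 and the presynaptic calcium channels on this plate too. In flies, chronically silencing one active-zone gene can deplete a partner almost as much as direct targeting, so checking RIM1 and predicted off-targets cannot establish a single-gene effect. Whether these mouse transcripts behave similarly needs testing. I will compare reference-normalized expression across independent cultures, accepting partners as preserved only when confidence intervals exclude meaningful losses. If any fall, I will check their synaptic protein by staining and report a combined perturbation.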